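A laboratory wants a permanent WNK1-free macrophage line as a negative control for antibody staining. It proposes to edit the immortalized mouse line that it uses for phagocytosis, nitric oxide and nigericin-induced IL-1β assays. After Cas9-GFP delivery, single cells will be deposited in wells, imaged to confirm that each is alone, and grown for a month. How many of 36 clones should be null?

Mixed colonies are the familiar hazard for a staining control, but imaging each founder takes care of that. Less obvious is that only founders able to multiply for a month will be scored. Propagation filters a population, removing members that bear a costly defect and keeping those without it. Possibly for a similar reason, a hamster cell stock meant to lack the sugar heparan sulfate can fill within weeks with cells that make it, although where they come from is unknown.

Is WNK1 loss costly in this line? The nigericin assays reveal a working NLRP3 inflammasome, which responds to ion loss, and WNK1 normally helps to replenish those ions. Complete knockouts probably undergo pyroptosis, an inflammatory death, while cells with one good allele carry on. The likely answer is therefore few or none, and the laboratory might discard perfectly good guides. This forecast rests on limited evidence, and the death itself is inferred.

Because the apparent selection against Wnk1 nulls depends on the inflammasome, which a staining control doesn't need, the laboratory should edit a line lacking ASC, NLRP3 or caspase-1. It can also remove one of these first, confirming that LPS plus nigericin no longer releases IL-1β. About a fifth of clones should then be null, or roughly seven of 36. Identify them by sequencing and by immunoblotting with an established antibody, and stain them beside WNK1-positive clones from the same deficient parent.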